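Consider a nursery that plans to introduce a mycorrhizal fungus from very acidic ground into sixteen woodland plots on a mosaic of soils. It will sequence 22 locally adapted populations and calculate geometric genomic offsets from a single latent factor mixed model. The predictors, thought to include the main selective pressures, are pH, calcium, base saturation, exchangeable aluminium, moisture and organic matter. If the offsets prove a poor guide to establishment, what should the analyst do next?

Begin by comparing the number of observations with the distinctions demanded of them. Where several measurements express one underlying property, a small dataset can show that the property matters without revealing which measurement is responsible. A simultaneous fit nevertheless assigns each a coefficient, often with a large error.

In these soils, pH, calcium, base saturation and aluminium all track acidity. Dividing their effects using 22 populations probably adds false genetic mismatch, especially for plots where the four depart from their usual relationship. Hospitable plots would then appear unsuitable. This remains a hypothesis for fungi, because the behaviour of these offsets is known from simulation.

The next analysis should estimate each variable's effects separately and unite them in one offset. Acidity will be counted several times, but the ranking can improve nonetheless. The analyst standardizes the six variables, transforms the plot values with the same means and standard deviations, and runs six models. Their coefficients form a matrix B, with one row for each of L SNPs and one column per variable. A plot differing from the source by the vector d receives the offset dᵀBᵀBd/L. To justify adoption, low values should identify successful plots better than either the original offsets or squared Euclidean soil distance.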